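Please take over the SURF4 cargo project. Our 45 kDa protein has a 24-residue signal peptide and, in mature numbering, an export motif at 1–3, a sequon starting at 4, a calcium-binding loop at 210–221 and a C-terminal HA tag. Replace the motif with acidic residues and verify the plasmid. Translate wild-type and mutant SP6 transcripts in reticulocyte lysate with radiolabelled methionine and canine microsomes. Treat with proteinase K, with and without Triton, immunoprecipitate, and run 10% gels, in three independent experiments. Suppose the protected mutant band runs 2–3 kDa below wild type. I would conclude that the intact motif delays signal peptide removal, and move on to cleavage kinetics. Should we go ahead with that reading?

A 24-residue signal peptide weighs roughly 2.5 kDa, so the shift would fit its retention on the wild type. Before accepting that, I need to consider what else the preparation does to this protein. Proteinase K could trim exposed chains, but fully imported protein should be protected, and the Triton sample tests whether protection depends on membranes. That also covers a protease-resistant core formed around the calcium-binding loop. The loop and HA tag are identical in both constructs, so neither is a likely source of the difference. Acidic substitutions can alter SDS binding, although they more often slow migration than speed it.

The microsomes are harder to dismiss, because they add N-linked glycans as well as removing signal peptides. One glycan also contributes roughly 2–3 kDa, and the sequon begins immediately after the three residues being replaced. Changing its neighbours to acidic residues could reduce its use by oligosaccharyltransferase, particularly so close to the mature N terminus, although some labs see this effect and others do not. Both proteins could then be cleaved equally well, with the mutant running lower simply because it lacks the glycan. Both would be protected and immunoprecipitated, and sequencing would show an intact sequon, so none of the planned checks separates these explanations. Cleavage and glycosylation may also influence each other at this distance, making band position still more ambiguous.

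I am confident that the shift alone risks mistaking a glycosylation difference for delayed cleavage, though I cannot say which is occurring. Before starting kinetics, I would make one addition: run both protected, immunoprecipitated products with and without Endo H. If the wild type drops and the bands converge, the difference is most likely glycan occupancy. If the gap persists after deglycosylation, signal peptide retention becomes the leading explanation, and the kinetics are worth pursuing.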